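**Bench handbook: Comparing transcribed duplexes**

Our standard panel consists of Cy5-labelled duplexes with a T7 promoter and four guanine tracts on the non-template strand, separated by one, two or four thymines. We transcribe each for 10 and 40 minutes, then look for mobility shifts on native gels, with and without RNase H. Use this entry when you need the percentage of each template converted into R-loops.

Take yields from undigested lanes. An R-loop carrying a stable G-quadruplex (G4) can partly survive RNase H, so subtraction is likely to shortchange the single-thymine template most.

1. Prepare a G4-only marker to locate folded DNA without RNA. Cool DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. It should run just above duplex. Transcribing it should give mainly the faster R-loop, which contains a DNA G4.
2. Transcribe a control with 1 mM ITP and 4 mM GMP replacing GTP. Inosine weakens hybrids, so both R-loop bands should vanish.
3. Transcribe another with 7-deaza-GTP and GMP. Only the slower band should vanish, because its G4 needs RNA guanines.
4. Stop a separate 20 µL reaction with about 1 µM competitor promoter DNA to prevent fresh synthesis. Digest with 2.5 U RNase H for 5 minutes at 25 °C.
5. Quench all samples, unheated, with about 10 mM EDTA and 0.08% SDS. Otherwise, bound polymerase shifts some faster species upward.
6. Run everything beside untranscribed DNA on 10% native polyacrylamide at 4 °C for roughly an hour to separate the bands. Excite Cy5 directly, since FRET depends on folding and stains detect RNA.
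7. **Calculate R-loop % = 100 × (faster + slower) / total DNA signal in the undigested lane.** Exclude bands that persist with ITP or match the untranscribed marker, pending further evidence. Assignments are indirect, so test for labelled RNA if controls conflict.
8. Record each species and the transcription time, because proportions change. Report resistance separately as the faster band's lane fraction after digestion divided by its fraction before.
9. Run digestion time courses at 25 and 37 °C beside the marker, since findings vary among laboratories and enzymes. Warmer, longer digestion can clear resistant R-loops entirely, so never apply a fixed correction.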